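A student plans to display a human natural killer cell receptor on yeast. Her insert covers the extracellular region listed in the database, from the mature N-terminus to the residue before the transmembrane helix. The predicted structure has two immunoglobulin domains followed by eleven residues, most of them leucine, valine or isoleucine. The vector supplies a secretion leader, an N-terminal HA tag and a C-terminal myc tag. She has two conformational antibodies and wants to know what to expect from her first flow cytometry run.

**Question 1. What staining should she prepare for, and why?**

She should prepare for weak HA, weak myc and antibody binding near background. The database marks what lies outside the membrane, which can include more than the fold. Her eleven extra residues may form an exposed hydrophobic patch that causes aggregation and retention inside the cell. The whole fusion would be held back, so even HA would be dim. A retained native signal peptide can do similar harm. This expectation rests on one protein and an untested mechanism, so she must measure the effect herself.

**Question 2. How should she test it?**

She should build a second version without the tail, trying a nearby exon junction as the cut point. The cut must spare the fold, structural cysteines and required epitopes. She then induces both versions three independent times, sets voltages on a separate, well-displayed control, and stains for both tags and with both antibodies.

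For each stain, she divides the long version's geometric mean fluorescence by the trimmed version's. Low ratios for both tags mean poorer display, and still lower antibody ratios suggest poorer folding too. A low myc ratio alone suggests truncation. To confirm that the antibodies report folding, she heats cells for ten minutes at temperatures from about 45 to 75 °C, cools them, and checks that binding falls. She keeps the version with the best binding and display.

**Question 3. When should she blame the wild-type fold?**

She should suspect it if the trimmed version displays well but still binds poorly. She can then mutagenize that version at about three nucleotide changes per gene and sort for conformational binding relative to display. Binding may improve far more than display does. Hits need checking with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of the soluble protein.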